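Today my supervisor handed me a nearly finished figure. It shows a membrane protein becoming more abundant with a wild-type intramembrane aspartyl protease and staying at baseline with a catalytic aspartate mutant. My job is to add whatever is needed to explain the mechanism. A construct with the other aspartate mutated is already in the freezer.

What would that freezer construct tell me? If cleavage drives the increase, it will fail. If the aspartates help grip the intact protein and shield it from degradation, it will also fail. I need a construct for which the two explanations predict different things.

A PAL-motif mutant can provide that, because it can stop catalysis while leaving both aspartates in place. First I must verify normal expression, normal localization, and no cleavage of a known substrate. Then I will compare it with vector, wild type, and both aspartate mutants, expressing each effect as (mutant − vector)/(wild type − vector) with its uncertainty.

I also need co-immunoprecipitations, adjusted for how much target comes down, since the PAL change might itself spoil binding. Should the PAL mutant score near one while the aspartate mutants lose both effect and binding, I will propose protection by binding. Should all three bind without effect, proteolysis becomes likelier. Should all three lose both, I have no verdict. Before writing "stabilizes," I will check mRNA and, if possible, turnover.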